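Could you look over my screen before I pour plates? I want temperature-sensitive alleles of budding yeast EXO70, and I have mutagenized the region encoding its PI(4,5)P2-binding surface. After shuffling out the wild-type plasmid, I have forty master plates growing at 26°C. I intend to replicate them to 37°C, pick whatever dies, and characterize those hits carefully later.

Replicate all forty to 26, 35, and 37°C now. After two days, pick anything that grows at 26°C and fails on either warm plate. Mutants altered near a lipid pocket can stall at 35°C yet grow at 37°C, perhaps because extra heat supplies extra PI(4,5)P2. Your plan would discard those, and careful characterization later cannot bring them back.

This behavior is known from only a few alleles of another protein, so respot any reversal beside wild type in thermometer-checked incubators. Use each allele where it grows worst, and never assume growth between two passing temperatures.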